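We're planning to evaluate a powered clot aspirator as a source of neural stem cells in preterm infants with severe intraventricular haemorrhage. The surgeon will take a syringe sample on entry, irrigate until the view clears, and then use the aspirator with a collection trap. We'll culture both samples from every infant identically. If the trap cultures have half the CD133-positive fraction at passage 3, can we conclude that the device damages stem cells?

Donor variation would be most reviewers' first objection, but taking both samples from every infant controls for it.

Look instead at the order, because one method samples an untouched cavity and the other samples a washed one. If a population accumulates in the resident fluid, whichever method goes first gets the best of it. The second can look inferior while doing no harm at all.

Your syringe gets the original cerebrospinal fluid (CSF), and your trap gets what is left after irrigation. On modest evidence, ordinary lavage already gives under half the CD133-positive fraction of initial CSF, probably because shed cells leave with that first draw. Aspirated clot might behave differently, but I would suspect a similar shortfall without any damage, and you could condemn the device unfairly.

So that result wouldn't establish damage. For CD133-rich cultures, rely on the undiluted bloody CSF, collected with minimal suction into a 50 mL syringe before irrigation, and keep both lavage and trap contents out of it. To test the device, mix that first draw and divide it at the bench. Pass one half through a sterile aspirator without irrigant and leave the other untreated. Spin both at 370 × g for 10 minutes, culture them alike and compare at passage 3. If the device is responsible, the gap should appear even when both halves start as first-draw fluid.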